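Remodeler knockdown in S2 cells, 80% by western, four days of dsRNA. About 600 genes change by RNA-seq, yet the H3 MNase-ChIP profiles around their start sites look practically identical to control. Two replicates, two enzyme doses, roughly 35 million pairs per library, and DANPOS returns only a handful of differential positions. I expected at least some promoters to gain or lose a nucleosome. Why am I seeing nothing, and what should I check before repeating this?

My best bet is that the remodeler changes nucleosome accessibility or turnover more than occupancy. Genes often change expression without gaining or losing a nucleosome, so your result may well be real.

Your two doses give you the quickest test. Keep them separate, calculate the light to heavy digest ratio in 200 to 300 bp windows, and compare knockdown with control, first checking that fragment sizes match at each dose. Nucleosomes that have become more accessible will show a higher ratio.

Fragile promoter nucleosomes are cut internally even in light digests, so standard profiles can miss their gain or loss. If one dose was very light, plot its fragments under 140 bp, normalized to their own total, and compare promoter peaks that fade at the heavy dose. These reads are scarce, so pool consistent replicates and match depth between conditions.

Next, averaging could be hiding direct targets, since many of those 600 changes will be secondary after four days. Split up and down genes, keep those bound in published ChIP data, and include their enhancers. Measure +1 to +4 dyad shifts gene by gene against unchanged, expression-matched genes. Your depth can reveal a shared 10 bp shift that DANPOS misses at individual sites.

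Finally, the remaining 20% of protein or a redundant remodeler may be enough. If known targets are also flat, try a second round of dsRNA or a double knockdown.

I wouldn't repeat the same design. If reanalysis shows nothing, run ATAC-seq in triplicate at days two and four, with nascent RNA to help identify direct targets. A degron is the cleaner fallback.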